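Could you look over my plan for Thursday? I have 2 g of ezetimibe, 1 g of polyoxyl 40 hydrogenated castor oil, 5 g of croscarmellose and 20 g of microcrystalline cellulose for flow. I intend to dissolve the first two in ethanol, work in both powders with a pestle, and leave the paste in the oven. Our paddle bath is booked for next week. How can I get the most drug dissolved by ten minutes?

Hold back the 20 g of cellulose. Knead your solution into just the croscarmellose, dry for a day at 40 °C, sieve to 0.3–0.85 mm, and mix the cellulose in dry. With ezetimibe, that may give about twice the ten-minute release. More surfactant is unlikely to rescue the all-in-one paste, which can be slow despite high solubility and low crystallinity.

Drying with cellulose sometimes speeds release instead, and findings vary between labs. Use your booking to run three samples: this batch, your original version sieved identically, and a simple dry blend.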